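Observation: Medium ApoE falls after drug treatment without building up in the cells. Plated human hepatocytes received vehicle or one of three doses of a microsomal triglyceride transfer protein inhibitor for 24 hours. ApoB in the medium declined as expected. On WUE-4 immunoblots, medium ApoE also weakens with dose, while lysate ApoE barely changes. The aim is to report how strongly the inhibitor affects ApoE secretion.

The routine approach is to divide treated band intensity by vehicle intensity, but this assumes that ApoE is equally detectable in both. WUE-4 gives less signal from sialylated ApoE, and this class of inhibitor can increase sialylation in primary hepatocytes. Unchanged or even increased secretion can then look like a decrease. Denaturation, loading controls and recombinant calibrators leave that error in place. The remedy is to remove the sialic acid before measuring.

1. Harvest the medium and lyse the cells in 1% Triton X-100 with protease inhibitors. Leave out SDS, which can inactivate the enzyme. If the medium is dilute, concentrate it on a 10 kDa filter and verify recovery.
2. Make two matching aliquots of every medium and lysate. Include vehicle samples, since they may be under-detected too.
3. Add broad-specificity neuraminidase to one and buffer to the other. Hold both at 37°C, initially for one hour.
4. Add sample buffer and load each pair on one gel. Include a lane of enzyme alone to reveal cross-reactivity.
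5. Verify that the slower bands merge into a faster one and that further enzyme or time yields no extra signal. Check linearity again, as the bands may now be stronger.
6. Add up all ApoE bands per lane and find each sample's gain, G = digested / mock.
7. At each dose, report the ratio of digested signals, which equals the mock ratio × G(inhibitor) / G(vehicle). For the share in the medium, scale the digested signals to the whole well and divide medium by medium plus lysate.

Equal gains after complete digestion mean that the original comparison stands. Support for this effect is limited to one antibody in liver cultures, so measure gains in each experiment. Confirm a key result by mass spectrometry of unglycosylated peptides, and remember that medium levels also reflect reuptake and degradation. If neither digestion nor confirmation is possible, describe the finding only as reduced immunoreactivity.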